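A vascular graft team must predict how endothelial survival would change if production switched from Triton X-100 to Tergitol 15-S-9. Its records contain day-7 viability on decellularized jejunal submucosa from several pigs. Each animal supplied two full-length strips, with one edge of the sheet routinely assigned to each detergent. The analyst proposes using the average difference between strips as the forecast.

Each reading arises from cells responding to an animal's tissue, the region sampled and its treatment. Because smooth and wrinkled regions lie next to each other, full-length strips may sample different ones.

Write viability as V = P + R + T + error, with terms for pig, region and treatment. Subtracting smooth Triton from wrinkled Tergitol removes P and leaves, on average,

observed difference = D − G,

where D is Tergitol's advantage and G is smooth tissue's advantage. G can be around forty percentage points despite similar DNA, collagen and histology. Whenever G exceeds a positive D, the forecast points the wrong way. Averaging more animals leaves G intact.

Removing G requires both readings to share a region. The team must therefore separate the regions by appearance, randomize each between both detergents and culture for at least seven days. For each region, calculate d = V(Tergitol) − V(Triton) per pig. Report mean(d) ± t × SD(d)/√n for n pigs, using n − 1 degrees of freedom.

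Base the forecast on the region used in production, since D may vary between regions. G is only thinly documented, so measure it under one detergent and never borrow it as a correction.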